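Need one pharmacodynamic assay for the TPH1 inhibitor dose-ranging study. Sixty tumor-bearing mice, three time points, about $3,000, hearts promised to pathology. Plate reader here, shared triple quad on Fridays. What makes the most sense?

I'd measure urinary 5-HIAA and serotonin, normalized to creatinine, in one LC-MS/MS run on the triple quad. Urinary 5-HIAA responds within days to TPH1 inhibition, and collection leaves the hearts untouched. With serotonin-producing liver tumors, though, it can stay near control levels in mice while urinary serotonin rises. This may not hold in your model, so first compare both in 24-hour urine from a few tumor-bearing and control mice, and make whichever separates them better your primary readout. Your 180 samples would need about five ELISA plates in duplicate, which could consume the whole budget.

1. Collect urine at baseline, after about a week of dosing, and at the end. Aim for 50 µL (or 24-hour collections if serotonin is primary), keeping the time of day and interval after dosing fixed.
2. Mildly acidify with acetic acid, protect from light, and store at -80°C.
3. Dilute about 1:20 (less if serotonin is near the quantification limit) in 0.1% formic acid with deuterated 5-HIAA and deuterated serotonin, spin, and run on C18 with positive electrospray. Measure creatinine on your plate reader.
4. Use one Friday to check linearity and spike recovery, then two or three for samples. Keep each mouse's samples together, with pooled quality controls in every batch.
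5. Fit the dose response on log ratios against vehicle, adjusting for baseline and tumor burden, so that smaller tumors don't masquerade as enzyme inhibition.

Allow roughly $800 for standards and consumables, leaving $2,200 for about 25 to 30 instrument hours. Confirm the hourly rate first, and ask whether the facility already has a method.

If it charges much over $75 an hour, or Fridays are oversubscribed, use a urinary ELISA for your chosen analyte in single wells across three plates, duplicating a subset to check precision.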